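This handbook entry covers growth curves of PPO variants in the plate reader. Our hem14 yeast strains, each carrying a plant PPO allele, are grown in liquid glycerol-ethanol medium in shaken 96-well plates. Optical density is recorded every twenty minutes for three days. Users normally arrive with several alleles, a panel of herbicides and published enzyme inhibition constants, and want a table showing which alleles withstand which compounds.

1. Find a pH and dose that nearly flatten the wild-type curve, separately for every herbicide. Run twofold dilutions in media buffered at pH 3 and pH 6. A single medium with modest doses can let every strain grow alike.
2. Center the series on 500 µM for saflufenacil, which favors pH 3, and 100 µM for carfentrazone, which favors pH 6. Cells may require several hundredfold more than the enzyme IC50. These are rough agar values, so verify them in liquid.
3. Include cell-free wells at each dose, because precipitate reads as growth.
4. Match untreated wells for pH and DMSO, because either can slow yeast. Confirm that complemented strains grow and empty vector does not.
5. Run variants alongside wild type from about four independent cultures. Divide each growth measurement by its untreated match to allow for differences in vigor.
6. Enter "uninformative" wherever wild type keeps growing, and use an enzyme or plant assay. Even a strong inhibitor like fomesafen can fail at both pH values, so a rising curve alone never establishes resistance.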